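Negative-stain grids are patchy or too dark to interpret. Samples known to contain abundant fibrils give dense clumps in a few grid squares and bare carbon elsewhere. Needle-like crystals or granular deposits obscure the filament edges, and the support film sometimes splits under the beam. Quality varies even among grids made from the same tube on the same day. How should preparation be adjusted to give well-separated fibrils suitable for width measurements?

The likeliest problem is uneven wetting of hydrophobic carbon, compounded by buffer salts precipitating the stain. A drop that beads up indicates poor wetting, while crystals on a buffer-only grid implicate the buffer or stain.

1. Glow discharge carbon coated 300 or 400 mesh grids for 30 to 60 seconds and use them within about 30 minutes.
2. Resuspend fibrils by gentle pipetting immediately before each grid, since they settle. Try 1, 5 and 10 µM monomer equivalent.
3. Apply 4 µL for one minute, then blot from the edge without letting the grid dry.
4. Wash on two or three drops of water, because phosphate precipitates uranyl salts.
5. Touch to one drop of freshly filtered or spun 2% uranyl acetate, then stain on a second for 30 seconds.
6. Blot to a thin film and dry fully. Thick stain and clumps promote splitting, so also start with a spread beam.

If clumps persist, dilute into lower salt buffer or bath sonicate briefly, accepting shorter fibrils. If deposits appear with stain alone, replace it, or try 2% phosphotungstate at neutral pH.

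Measure at least 100 isolated fibrils across several squares and two grids at one calibrated magnification. Twisted fibrils vary in apparent width, so measure consistently at the widest point between crossovers.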